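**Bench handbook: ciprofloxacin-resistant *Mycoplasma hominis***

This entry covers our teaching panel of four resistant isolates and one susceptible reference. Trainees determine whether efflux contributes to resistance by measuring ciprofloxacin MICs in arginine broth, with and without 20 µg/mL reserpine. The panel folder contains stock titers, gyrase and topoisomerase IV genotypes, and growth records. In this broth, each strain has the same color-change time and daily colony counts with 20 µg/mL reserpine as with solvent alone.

Use 20 µg/mL as written. An inhibitor confounds an MIC comparison when it slows growth by itself, as this dose does in *M. hyopneumoniae*, where testing should start at 5 µg/mL. The folder shows that our strains grow normally at the full dose in the assay medium, so there is no reason to reduce it.

1. **Prepare two identical twofold ciprofloxacin series.** Extend them well below the known MIC so that a substantial drop stays on the plate.

2. **Add reserpine to one series at 20 µg/mL final.** Give the other the same amount of solvent, using the percentage in the growth records. Reserpine is then the only difference between them.

3. **Inoculate both from one suspension at the standard density.** Unequal starting numbers can move an endpoint.

4. **Include the routine controls.** Uninoculated broth reveals contamination or color drift. Solvent-only and reserpine-only wells show that each culture grew properly that day, and the susceptible reference checks the antibiotic dilutions.

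5. **Seal and incubate at 37 °C.** Sealing limits evaporation and keeps ammonia from altering neighboring wells.

6. **Read both series when the growth controls turn.** Arginine breakdown makes this medium alkaline. The MIC is the lowest ciprofloxacin concentration preventing the color change, and late reading can inflate it.

7. **Divide the solvent MIC by the reserpine MIC, and repeat on another day.** A consistent ratio of four or more conventionally supports efflux. A single dilution step lies within ordinary assay variation.

8. **Compare the result with the genotype.** Target mutations can keep an isolate resistant even when its pumps are inhibited.

Report a qualifying shift as evidence of reserpine-sensitive efflux. Do not name a transporter, because reserpine affects several families. Where the MIC stays put, record that no contribution was detected, since some pumps escape inhibition.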